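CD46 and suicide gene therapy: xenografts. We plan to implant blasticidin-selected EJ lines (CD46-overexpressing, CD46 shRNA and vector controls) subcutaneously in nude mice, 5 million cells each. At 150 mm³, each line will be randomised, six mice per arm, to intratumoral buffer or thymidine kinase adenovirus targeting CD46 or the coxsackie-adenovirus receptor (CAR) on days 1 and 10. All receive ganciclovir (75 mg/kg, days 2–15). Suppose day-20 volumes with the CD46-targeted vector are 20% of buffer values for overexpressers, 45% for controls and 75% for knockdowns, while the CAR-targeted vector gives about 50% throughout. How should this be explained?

Let's follow the enzyme from needle to caliper. Some injected virus leaks away or is cleared, but we expect similar losses in every line. What remains must enter a cell, and this is where CD46 acts. Mouse stroma essentially lacks CD46, so it offers little competition through that receptor. Inside, thymidine kinase starts converting ganciclovir into a toxic triphosphate, which kills dividing cells and some neighbours. We then measure the survivors, plus stroma and debris.

Could altered CD46 simply change growth? It could, but we start at equal volumes and divide by each line's own buffer arm. Faster growth could still exaggerate the response, as could greater drug sensitivity or bystander transfer. To produce a spread from 20% to 75%, though, those effects would have to be large, and they would also show with the CAR vector, which shares the downstream steps. Its steady 50% argues against them.

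So we explain the result by CD46 abundance governing delivery of the CD46-targeted vector: more receptor gives more thymidine kinase and more killing. Volumes fall 80%, 55% and 25% below buffer, while CAR-mediated delivery is unaffected. The remaining knockdown response probably reflects residual CD46, amplified by bystander killing.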